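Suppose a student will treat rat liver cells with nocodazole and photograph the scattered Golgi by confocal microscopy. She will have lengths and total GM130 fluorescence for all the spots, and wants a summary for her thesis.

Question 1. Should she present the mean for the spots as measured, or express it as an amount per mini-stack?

She should present it per spot, with no fixed correction.

Question 2. Why might the two differ?

In cultured endothelial cells, nocodazole can leave stacks paired, so spots undercount stacks and overstate their contents. Liver cells might behave similarly, but the paired fraction is uncertain and findings vary between labs.

Question 3. What would justify converting?

She must plot length against intensity in her own cells and confirm any double-sized spots as pairs at higher resolution. She can then try dividing total fluorescence by estimated stacks. Without that check, she should keep "per spot."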